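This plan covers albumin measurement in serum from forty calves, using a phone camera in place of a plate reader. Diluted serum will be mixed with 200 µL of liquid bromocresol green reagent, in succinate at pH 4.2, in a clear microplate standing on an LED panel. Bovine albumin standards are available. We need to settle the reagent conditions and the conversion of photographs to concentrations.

A protein indicator's response depends on the pH it actually experiences. When dye and buffer are dried on filter paper, that pH need not match the stock's, and bromocresol green can respond much more steeply with buffer about one unit above the usual recipe. Here the dye stays dissolved in ample buffer, which is the setting the recipe was designed for. Using a camera does not alter that chemistry, so we will keep pH 4.2.

Each plate will carry a reagent blank, six standards, a control serum and the samples, all in triplicate at equal volumes. Exposure and white balance will be locked. We will photograph at the short, fixed interval specified for the reagent, because other serum proteins add colour with time.

For each well, we will calculate log10(blank red intensity ÷ well red intensity) and fit this against standard concentration over the linear range. Sample values will be read from that line and multiplied by the dilution factor. Samples above the range will be diluted further and repeated.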